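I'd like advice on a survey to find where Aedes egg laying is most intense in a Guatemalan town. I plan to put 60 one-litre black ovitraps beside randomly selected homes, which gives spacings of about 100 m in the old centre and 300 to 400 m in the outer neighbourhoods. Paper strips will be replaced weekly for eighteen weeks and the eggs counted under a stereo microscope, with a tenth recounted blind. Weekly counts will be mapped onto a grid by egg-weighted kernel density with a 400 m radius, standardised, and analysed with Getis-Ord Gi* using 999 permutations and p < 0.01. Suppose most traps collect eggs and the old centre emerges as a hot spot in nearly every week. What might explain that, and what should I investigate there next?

I first need to ask what this map responds to. An egg-weighted kernel density adds up the eggs in nearby traps, so it rises with both eggs per trap and traps per square kilometre. Spacing of 100 m gives roughly 100 traps per square kilometre, whereas 300 to 400 m gives about 6 to 11.

If every trap caught exactly the same number of eggs, I would therefore still expect the centre to score up to roughly 9 to 16 times higher, somewhat less if it is small relative to the kernel. Since most traps are positive, this would recur every week. Standardising preserves the pattern, and accurate recounts cannot touch it.

Would Gi* protect me? Smoothing makes neighbouring grid cells similar by construction, and permuting those cells destroys that similarity, so the central peak would readily pass p < 0.01.

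My likeliest explanation is therefore trap placement. The centre could also have more egg laying, but this map cannot show it. Before investigating anything there, I would rerun the analysis with every count set to one and see whether the same hot spot appears. I would then map mean eggs per trap-week, dividing the egg-weighted surface by the unweighted trap surface, and test by shuffling whole trap histories among the fixed locations. If fieldwork has not begun, I would also add outer traps. Only if central traps really catch more would I survey water storage, discarded containers, shade and housing there, with outer neighbourhoods for comparison.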